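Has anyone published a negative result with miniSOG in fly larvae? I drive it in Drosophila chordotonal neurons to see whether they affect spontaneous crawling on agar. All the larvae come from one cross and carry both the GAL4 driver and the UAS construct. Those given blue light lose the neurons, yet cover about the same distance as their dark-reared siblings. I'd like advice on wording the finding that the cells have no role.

Find out whether your dark-reared larvae are normal before writing that. In worm touch neurons, miniSOG can hamper crawling without activation, making ablated animals and controls equally slow. The worm evidence is mixed and may not extend to flies, so check your cross.

Track dark carriers alongside background-matched transgene-free, driver-only, and UAS-only larvae, undisturbed, under conditions where a known chordotonal mutant shows its crawling defect. A deficit in dark carriers leaves your question unanswered, so try weaker expression or another insertion. If baselines agree and light alone is harmless, report the null with its confidence interval.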